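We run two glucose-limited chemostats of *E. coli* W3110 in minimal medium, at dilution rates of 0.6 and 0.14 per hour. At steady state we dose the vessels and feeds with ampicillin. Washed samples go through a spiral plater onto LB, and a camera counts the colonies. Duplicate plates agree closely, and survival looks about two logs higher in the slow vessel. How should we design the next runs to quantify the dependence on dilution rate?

Every colony your camera records comes from a cell that survived both ampicillin and the move from minimal liquid to rich agar. Cells with damaged walls can survive the first and die in the second. That can lower counts from fast cultures by tens of times while scarcely touching slow ones, which could explain most of your two logs. Duplicate plates share the loss, so their agreement cannot exclude it.

Build the next runs around most probable number (MPN) counts.

1. Sample each vessel before dosing and after equal exposure times. Wash, and resuspend to the sampled volume in drug-free minimal feed medium.
2. Using that medium, set up twelve tenfold series per sample, transferring 50 µL into 450 µL until the end wells should receive no cells.
3. Hold the wells at vessel temperature in a humid box until no new ones turn turbid. Budget several hours of lag plus 28 doublings at the growth rate in the wells.
4. Find the viable concentration λ from Σ[pᵢvᵢ/(1 − exp(−λvᵢ))] = Σnᵢvᵢ, where pᵢ of nᵢ wells are turbid and each retains vᵢ mL of sample.
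5. Divide by the predose MPN. Outflow also removes cells, so account for the factor exp(−Dt), with dilution rate D and exposure time t, before attributing losses to killing.
6. Send the same suspensions through the plater. For each vessel, MPN divided by plate count should be near one before dosing. If it rises unequally afterward, compare the vessels by MPN.

Twelve series give a standard error of about 0.17 log₁₀ per count, and you will still need independent runs. Keep the plater for any dilution rate at which both counts agree.

The evidence for this bias covers few strains and conditions, so its size in your vessels is unknown. Fresh feed also contains more glucose than the cells were experiencing. If you can, check recovery by imaging washed cells until they divide, since intact cells may still lyse.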